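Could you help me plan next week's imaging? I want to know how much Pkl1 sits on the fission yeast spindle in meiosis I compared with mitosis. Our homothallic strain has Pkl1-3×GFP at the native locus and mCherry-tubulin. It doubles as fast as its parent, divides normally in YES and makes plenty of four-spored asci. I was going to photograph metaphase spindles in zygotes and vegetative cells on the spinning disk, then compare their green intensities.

Take movies, and plan to measure before metaphase. Pkl1-3×GFP can pass all your checks yet act as a partial mutant in meiosis I. Expect a prolonged metaphase with a short spindle, then anaphase microtubule protrusions in essentially every zygote. Such cells usually still make spores.

1. Image your strain alongside its parent with untagged Pkl1 in three conditions: mitosis in YES, mitosis on the mating pad and meiosis I. The second separates medium from division type.
2. Collect a stack each minute for three to four hours, through spindle breakdown.
3. Split length traces into assembly, plateau and elongation. Compare duration, length and velocity between strains within each phase. Score protrusions directly, because pole-to-pole length misses them.
4. If assembly matches the parent, as it should, measure one minute before the plateau.
5. On sum projections, divide the background-subtracted, integrated GFP line scan by the equivalent tubulin signal, since meiotic spindles hold more tubulin.

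When you report the ratio, say that a partly functional fusion may not reflect native Pkl1 levels.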